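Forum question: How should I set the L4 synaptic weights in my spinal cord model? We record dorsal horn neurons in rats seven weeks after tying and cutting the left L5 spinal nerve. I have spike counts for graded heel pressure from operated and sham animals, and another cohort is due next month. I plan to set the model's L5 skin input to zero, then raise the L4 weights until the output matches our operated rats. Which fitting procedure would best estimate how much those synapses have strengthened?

Best answer: Before fitting anything, get recordings with L5 freshly disconnected. In the next cohort, record baseline responses, free the stump, cut it and all new growth at the original injury site, and record again.

Your zero is unsafe because L5 axons can sprout just proximal to the knot, pass around it and rejoin the sciatic nerve. They can conduct from there by two weeks and reach the paw by three to four. Any fitting procedure would mistake their input for stronger L4 synapses.

Build the experiment around that cut as follows.

1. Divide the distance from injury to heel by 4 mm/day, an upper growth rate. For 88 mm, arrival could be around day 22, long before your recordings.
2. Before cutting, examine the ligature's ventral side under a dissecting microscope. New nerve starts out translucent and later whitens. A secure knot proves nothing about continuity.
3. After the dorsal horn recordings, cut L5 dorsal root filaments centrally and record from bundles 30–50 µm thick while stimulating the sciatic nerve and probing the skin. Sample most of the root and confirm that evoked responses are absent. This is destructive, so use separate rats to measure conduction with the bypass intact. Changing myelination makes velocity unreliable for classifying those fibers.
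4. In any rats still awaiting surgery, inject DiI into the paw just after transection, then look for labeled L5 ganglion neurons at seven weeks.
5. If you also model withdrawal, test one site in L4 territory. Dermatomes overlap, and thresholds cannot separate the two inputs.

Fit the data from before and after cutting separately. The cut can also silence most spontaneous L5 firing and so alter cord excitability, which means the difference is not purely lost skin input. Regrowth may depend on surgical technique, so label your existing counts as potentially mixed.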